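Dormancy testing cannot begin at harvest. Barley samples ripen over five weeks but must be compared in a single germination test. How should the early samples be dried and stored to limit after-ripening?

Dry each sample promptly at low temperature to about 10 to 12% moisture, seal it, and store it at −20 °C. Freezing dry grain nearly stops after-ripening, whereas five weeks at room temperature can remove much of its dormancy.

Harvest every sample at the same stage, such as complete loss of green from the glumes and peduncle, checking two or three times a week. Dry the ears in thin layers or paper bags with moving air at 20 to 25 °C for a fixed period, usually five to seven days. In humid conditions, use a dehumidifier or silica gel, since extra heat speeds dormancy loss. Check moisture on spare grain before freezing, because wet grain can be injured and then look dormant.

Thresh gently by hand, keeping the hulls intact, as they contribute much of barley's dormancy. Pack the grain in heat-sealed foil or tightly capped tubes, with a separate reserve packet so that a repeat needs no refreezing. A chest freezer without automatic defrosting is best. Give the late samples the same drying and at least a week in the freezer too, so that freezing isn't confounded with maturity.

For the test, let all the packets reach room temperature before opening, to prevent condensation, and start that day. A reasonable design is three or four replicates of 50 grains at 20 °C in darkness, counted daily for seven days. Include a nondormant check that went through the same handling. Afterwards, confirm that ungerminated grains are alive, using tetrazolium or moist chilling with gibberellic acid.

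If you have no freezer, sealed storage at 4 °C is the next best choice, though some after-ripening may continue. Either way, record the harvest and storage dates, along with temperatures during grain fill. Warm ripening generally reduces dormancy, so early and late samples can differ for reasons that storage cannot remove.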